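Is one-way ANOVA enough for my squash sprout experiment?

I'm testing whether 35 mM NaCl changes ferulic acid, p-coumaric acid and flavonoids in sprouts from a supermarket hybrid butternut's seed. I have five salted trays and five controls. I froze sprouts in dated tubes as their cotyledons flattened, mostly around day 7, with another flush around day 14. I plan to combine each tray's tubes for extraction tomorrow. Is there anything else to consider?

Best answer: Keep the two flushes apart, because you cannot undo the mixing. Sprouts that take an extra week to reach the same stage can differ in phenolics by more than your salt is likely to shift them. Salt may also raise a compound in only one flush.

Make an early and a late sample from each tray, recording their dry masses. Replace the ANOVA with `compound ~ salt * flush + (1 | tray)`, then test salt within each flush. The tray term accounts for the pairing.

Report the proportions too. A combined extract measures (1 − w)E + wL, where w is the late share of dry mass and E and L are the early and late concentrations. Imagine E is 1 and L is 3. If salt merely moves w from 0.25 to 0.50, your reading climbs from 1.5 to 2.0 with neither flush changing. Recomputing with the control's w exposes this.

The evidence is sparse and concerns melon, so treat this run as your check in squash. Compare individual compounds, since totals can look deceptively similar.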